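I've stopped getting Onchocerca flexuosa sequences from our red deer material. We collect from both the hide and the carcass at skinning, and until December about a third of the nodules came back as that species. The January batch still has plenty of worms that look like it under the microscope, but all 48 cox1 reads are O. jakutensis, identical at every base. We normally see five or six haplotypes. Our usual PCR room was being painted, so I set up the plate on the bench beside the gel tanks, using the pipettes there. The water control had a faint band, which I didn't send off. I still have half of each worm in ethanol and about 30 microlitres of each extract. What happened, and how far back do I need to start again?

Your plate was almost certainly contaminated with old O. jakutensis PCR product from the gel bench or its pipettes. That explains the single haplotype, the band in the water and the mismatch with morphology. Discard all 48 results. You need to repeat from the PCR, and from extraction only if the extracts picked up product while open on that bench.

1. Go back to the clean room with fresh master mix, water, primers, filter tips and pipettes that have never handled product. Throw out reagents opened by the gel tanks. Wipe surfaces, racks and the outsides of the extract tubes with freshly diluted 10% household bleach, leave for ten minutes, then rinse.

2. Run three or four water controls alone before spending any sample. If they show bands, replace the primer stocks and clean again.

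3. Choose eight worms, six that look like O. flexuosa and two like O. jakutensis. Re-extract a few millimetres of each with a new blade, rinsing and drying off the ethanol first, and include an extraction blank.

4. Amplify old and new extracts side by side, using about 2 microlitres each, with several waters and a pre-December O. flexuosa extract added last. Sequence every band, including any in the controls.

5. If old and new extracts both give the expected species and the blanks are clean, rerun the remaining extracts. If only the new ones do, re-extract all 48, keeping some of each worm in reserve.

If the old extracts fail but were never opened at the gel bench, suspect the January extraction and replace those reagents too. If even the new extracts give O. jakutensis, with clean blanks, varied haplotypes and a correct positive control, revisit the morphology.

Your fallback is a 12S or ND5 PCR, which cannot amplify stray cox1 product and so should work on the existing extracts. Use it also to check any repeat that matches the January haplotype, since some worms may really carry it.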